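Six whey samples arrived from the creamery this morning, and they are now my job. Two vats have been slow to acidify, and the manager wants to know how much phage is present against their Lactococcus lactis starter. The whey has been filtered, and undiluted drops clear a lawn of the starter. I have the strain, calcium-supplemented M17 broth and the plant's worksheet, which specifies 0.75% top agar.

If I follow that worksheet, I could reassure the manager with a number several times too low. Stiff overlays keep plaques small and reduce how many appear. Borrowing our electrophoresis agarose is no shortcut, since even when equally dilute it can yield fewer plaques than agar, at half the diameter or worse.

So my first choice is 0.3% ordinary agar on 1.5% bottom plates. I can't assume that guidance from an E. coli phage holds for dairy phages, which makes the check essential. I'll take one positive whey and plate the same dilutions at 0.2%, 0.3% and 0.5%, two plates each, on three separate occasions. Starter density, overlay volume and incubation won't vary. The soft plates need to set level and may need incubating lid-up.

For each, PFU/mL is plaques over (milliliters plated × dilution). I'm looking for the point where log titer stops climbing as the agar drops. Among the gels that reach it, the softest one that holds and keeps plaques distinct becomes the recipe for all six samples.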